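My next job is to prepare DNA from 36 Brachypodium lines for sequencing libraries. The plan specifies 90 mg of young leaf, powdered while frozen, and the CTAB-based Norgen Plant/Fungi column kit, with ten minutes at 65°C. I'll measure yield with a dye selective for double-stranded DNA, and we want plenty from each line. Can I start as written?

Leftover RNA inflating the readings is the familiar objection, but the selective dye deals with that.

I also see a vigorous treatment with no gentle alternative beside it. Such treatments backfire when their side effects grow faster than their benefits. With this kit, young squash and tomato leaves give less DNA after hot lysis than after lysis at room temperature, perhaps because dissolved polysaccharides get in the way at the column.

For that to hurt me, heat would have to cost more than it gains in my plant. But Brachypodium is a grass, and in this species the balance runs the other way: dropping the heat loses roughly a quarter of the DNA.

The plan stands. I'll set the block to 65°C, lyse for the full ten minutes, and carry on through the columns as directed.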